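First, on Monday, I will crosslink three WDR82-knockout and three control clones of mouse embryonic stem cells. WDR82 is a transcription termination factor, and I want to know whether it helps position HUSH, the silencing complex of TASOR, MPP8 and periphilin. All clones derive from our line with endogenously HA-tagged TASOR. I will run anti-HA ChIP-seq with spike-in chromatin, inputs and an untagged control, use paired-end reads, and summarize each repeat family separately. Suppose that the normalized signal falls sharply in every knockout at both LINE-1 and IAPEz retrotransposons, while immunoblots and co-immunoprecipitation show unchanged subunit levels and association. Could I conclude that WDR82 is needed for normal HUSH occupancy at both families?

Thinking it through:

A sharp fall in ChIP signal could mean that we recovered less material for technical reasons. WDR82 loss disturbs transcription widely, so scaling libraries to total reads alone could hide or exaggerate a global change. Here the spike-in supplies an external reference, inputs account for chromatin abundance and repeat copy number, and the untagged line shows what the antibody collects nonspecifically. With three clones on each side, all carrying the same tagged allele, a clonal accident is also an unlikely explanation for a fall in every knockout.

Next comes mapping, since young LINE-1 and IAPEz copies are often too similar to tell apart. Yet a read that cannot be assigned to one copy can usually still be assigned to its family, and these two families are unrelated in sequence. Paired ends help further, and separate summaries stop abundant LINE-1 reads from carrying the IAPEz result. We could not say that every copy loses binding, but our claim does not require that.

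We should also ask whether TASOR can stand for HUSH. It is the scaffold that joins MPP8 and periphilin, making it a sensible subunit to follow. If it were degraded, or the complex fell apart, the signal could drop without any change in targeting. Unchanged levels and association argue against both. Selective masking of the tag remains conceivable, but nothing here points toward it.

That leaves the possibility of an indirect effect. WDR82 also works with SET1 methyltransferases and the PNUTS phosphatase complex, and HUSH binding depends on transcription, so the knockout might act through altered RNA or chromatin. This would undermine a claim that WDR82 recruits HUSH directly, or specifically through termination. A requirement, however, holds even when there are intermediate steps.

Yes, given those results, we could conclude with good confidence that WDR82 is needed for normal HUSH occupancy at both families in these cells. The design supports that wording, and Monday's crosslinking can go ahead as planned.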